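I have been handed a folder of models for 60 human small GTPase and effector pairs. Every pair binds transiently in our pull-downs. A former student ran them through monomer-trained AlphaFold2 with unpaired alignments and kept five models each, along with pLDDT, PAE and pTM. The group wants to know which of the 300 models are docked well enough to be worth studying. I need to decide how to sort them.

The confidence scores are already there, but interface energy after constrained relaxation tends to separate near-native poses from wrong ones better. Whole-model pLDDT will say little, because a misplaced effector can still be well folded. Interface pLDDT is barely better than pTM here, and approaches energy only for recognising highly accurate models. I want the moderately accurate ones too. Wrong models from this protocol often have chains that hardly touch, which is probably why energy exposes them.

First I will run Rosetta FastRelax on every model so that clashes do not dominate the score. I will constrain backbone and side chains to their starting coordinates, turn constraint ramping off, include input side chains and extra rotamers (-ex1, -ex2), and allow hydrogen optimisation and His/Asn/Gln flips.

Then comes the deciding measurement. I will run InterfaceAnalyzer with REF15 and sort by cross-interface binding energy, most negative first. Roughly −16 Rosetta units or lower counts as probably correct.

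For support, I will average pLDDT over residues within 4 Å of the other chain, entering zero if there are no contacts. A value above about 84, or pTM above 0.8, strengthens the case. Models passing on both energy and confidence get priority, but middling confidence alone will not remove one with good energy.

Other labs report mixed results, and energy depends on interface size and relaxation, so I must check this on solved GTPase complexes. I will choose thresholds that maximise sensitivity plus specificity, bootstrap by complex, and confirm that energy still beats interface area once contact-free models are removed.

My report should say that this sorts a pool of models of known binders. It does not demonstrate binding, and it is not established which score best orders the five models of one pair.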